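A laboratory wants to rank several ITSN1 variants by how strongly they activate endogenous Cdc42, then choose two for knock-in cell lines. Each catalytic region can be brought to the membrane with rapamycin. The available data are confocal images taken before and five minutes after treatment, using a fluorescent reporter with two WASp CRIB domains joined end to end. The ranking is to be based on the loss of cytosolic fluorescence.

Check the pretreatment images against free fluorescent protein, and if they show a strong rim, repeat the measurements with dimericTomato carrying one CRIB before ranking anything.

The reason follows from conservation of sensor. Let T be its total amount and m the fraction on the membrane. At constant volume and without bleaching, background-corrected cytosolic intensity is proportional to T(1 − m). If stimulation raises m from m₀ to m₁, then:

Depletion = 100 × (1 − after/before) = 100 × (m₁ − m₀)/(1 − m₀).

For a fixed m₁ below one, raising m₀ reduces depletion, so differences between variants may sink into noise. Extra avidity could raise m₁ too, but adjacent WASp CRIBs already occupy the membrane at rest, even with a weak promoter. That behavior is documented only qualitatively for one construct, so no correction factor exists.

Using the dimer, or placing the fluorescent protein between two CRIBs, partly prevents prelocalization and improves relocation over one domain. Rank variants at matched low sensor expression and similar activator recruitment, expecting roughly 30% depletion with the dimer and normal ITSN1.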